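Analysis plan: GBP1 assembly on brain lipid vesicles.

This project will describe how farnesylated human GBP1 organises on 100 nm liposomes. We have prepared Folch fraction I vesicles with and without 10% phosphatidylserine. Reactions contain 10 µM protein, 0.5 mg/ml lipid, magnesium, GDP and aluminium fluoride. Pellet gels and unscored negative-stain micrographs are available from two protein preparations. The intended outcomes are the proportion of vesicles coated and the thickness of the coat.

We will establish binding before measuring coats. Both existing mixtures are expected to yield mainly free polymers beside bare vesicles, because GBP1 can enclose its own farnesyl groups and extra negative charge does not redirect it. We will therefore add brain polar lipid extract as the positive control, Folch with 25% cholesterol as a rescue, and a liposome-free reference.

Pellet gels will not count as binding evidence, since polymers sediment unaided. Instead, we will measure FRET between Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE. With excitation at 495 nm and direct acceptor emission subtracted, we will compare I590/(I590 + I520) before and after activation, titrating protein for each mixture.

Grids of tenfold dilutions will be scored across whole fields. Hubbed discs near 59 nm and stacks with roughly 8 nm spacing will be classed as polymers. A fringe near 28 nm that tracks a vesicle will count as a coat only where FRET also rises. We will allow for size changes in stain.

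Because findings vary among laboratories, these comparisons will also test whether the expected preference holds for our lots.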